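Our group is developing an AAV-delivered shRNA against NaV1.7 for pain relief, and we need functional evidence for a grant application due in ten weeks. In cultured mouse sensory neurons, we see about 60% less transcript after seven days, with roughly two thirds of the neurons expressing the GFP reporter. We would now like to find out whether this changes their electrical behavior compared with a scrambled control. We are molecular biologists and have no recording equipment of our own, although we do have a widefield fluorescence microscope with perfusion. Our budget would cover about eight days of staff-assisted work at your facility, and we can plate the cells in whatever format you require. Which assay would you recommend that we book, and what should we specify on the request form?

Book manual whole-cell patch clamp, mainly in current clamp. It measures excitability directly and lets the operator select GFP-positive neurons. Eight days should yield roughly 40 to 60 cells. I'd spend six on firing and two on sodium currents, because a partial knockdown may reduce current with little effect on spikes.

On the form, I would specify the following:

- Record small GFP-positive neurons, under about 25 µm, seven days after transduction, with scrambled virus at a matched dose.
- Use at least three independent cultures, alternating blinded groups each day.
- Measure rheobase, the minimum current that triggers a spike, with both 500 ms steps and one-second ramps in 10 to 20 pA increments. Ramp rheobase is my best bet for the primary outcome, since NaV1.7 amplifies slow depolarizations, while abrupt steps can outrun inactivation and fire a cell despite reduced sodium current.
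- Cap ramps at 1 nA, checking that most controls fire below this. Keep cells that fire only to steps, ranking them as above the cap, and report their fraction.
- Include resting potential, input resistance, spike upstroke and spike counts at one to four times step rheobase.
- Test from a common potential near -70 mV, because depolarization inactivates the channel.
- On voltage-clamp days, measure current density before and after 300 nM TTX, or preferably a selective NaV1.7 blocker.

Plate sparsely on 12 mm glass coverslips coated with poly-D-lysine and laminin, confirming the size when you book. Stagger the cultures so that each session falls on day seven, and aim to finish by week seven. Keep sister wells for qPCR, and if the first culture shows no effect, try ten to fourteen days, as protein loss can lag behind transcript loss.

If patching slots are unavailable, calcium imaging on your microscope with a red indicator and veratridine could provide supporting evidence, though it is indirect. Multielectrode arrays are better for following activity over time, but these neurons fire little spontaneously, and untransduced cells would dilute the effect.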